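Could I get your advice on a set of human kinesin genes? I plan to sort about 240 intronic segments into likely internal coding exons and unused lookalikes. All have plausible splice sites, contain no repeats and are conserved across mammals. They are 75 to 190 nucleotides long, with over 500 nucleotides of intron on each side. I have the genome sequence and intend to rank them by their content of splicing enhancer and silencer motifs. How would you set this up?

Score each segment against its own introns. In humans, real internal coding exons average more enhancers and fewer silencers than unused lookalikes, while their flanks show the reverse. Scoring only the segment discards that second signal.

Use the combined hexamer lists, ESEcomb for enhancers and ESScomb for silencers, on the sense strand. Trim 3 nucleotides from each end of the segment. Take 100 intronic nucleotides per side, skipping the 20 just upstream and the 6 just downstream. For each list, find the fraction of positions covered in the segment, De, and the pooled flanks, Di. Calculate (De − Di) / max(De, Di), using zero if both are zero.

Enhancer scores above +0.136 or silencer scores below −0.216 favor a real exon. On balanced sets of mostly ancient human exons with fixed splice sites and repeat-free lookalikes, each is about 70% accurate. The flanks add roughly ten points for silencers and a few for enhancers. If lookalikes dominate your list, expect many false positives.

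*"Does anyone know why the introns help? Is the cell comparing them with the exon?"*

That is unsettled. Splicing might respond to the difference itself, or the score might just pool two informative measurements. The gain holds either way, so include the flanks and follow up the best-scoring segments first.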